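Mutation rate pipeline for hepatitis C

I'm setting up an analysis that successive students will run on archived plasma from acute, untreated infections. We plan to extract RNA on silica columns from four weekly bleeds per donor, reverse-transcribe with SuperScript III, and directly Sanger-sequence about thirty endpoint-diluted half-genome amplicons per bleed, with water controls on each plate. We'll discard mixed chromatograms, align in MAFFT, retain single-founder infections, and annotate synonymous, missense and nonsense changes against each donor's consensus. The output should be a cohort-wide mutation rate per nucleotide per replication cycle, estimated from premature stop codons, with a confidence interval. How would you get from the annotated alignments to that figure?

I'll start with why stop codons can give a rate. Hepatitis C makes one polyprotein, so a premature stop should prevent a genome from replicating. If so, every stop arose in the latest cycle. But what if proteins from intact neighbours let a defective genome leave descendants? I am sampling the same infection four times, so I could meet one mutation repeatedly and score it as several, inflating the rate.

What, then, should I make of the same stop appearing twice in a donor? With 120 sequences there are about 7,000 pairs, each offering roughly 500 stop-creating substitutions. If each particular substitution occurs about once in 100,000 copies, I expect only around 0.0004 coincidental matches. Shared ancestry is the far likelier explanation unless the site is a hotspot, and merging matches would discard almost no real events. Merging only within bleeds would still recount a stop that lasts from week to week.

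I would therefore pool each donor's bleeds and count each stop once by position and substitution, handling separately any sites that show G-to-A editing or recur in many donors. The rate is three times the cohort's event count divided by the stop-creating opportunities in all sequences, identical ones included, with an exact Poisson interval. It assumes equally likely substitutions and is probably still high, because reverse transcription errors and unrecognized inherited stops remain.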